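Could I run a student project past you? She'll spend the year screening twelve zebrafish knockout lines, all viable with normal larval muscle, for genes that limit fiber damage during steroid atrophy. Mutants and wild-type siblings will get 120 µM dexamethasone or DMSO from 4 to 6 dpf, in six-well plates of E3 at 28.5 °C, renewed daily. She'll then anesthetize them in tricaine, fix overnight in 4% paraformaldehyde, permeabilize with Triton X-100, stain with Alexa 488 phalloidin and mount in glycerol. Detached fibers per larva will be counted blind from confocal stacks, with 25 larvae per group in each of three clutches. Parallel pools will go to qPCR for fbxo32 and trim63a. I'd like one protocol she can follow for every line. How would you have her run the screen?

Before fixing a protocol for the year, let's ask what would make a fiber detach in these fish. Counting detached fibers works well in dystrophic larvae, whose attachments are so weak that ordinary swimming tears them. Our lines have normal muscle, and dexamethasone mainly shifts protein turnover and makes fibers thinner. It may leave them fragile, but something still has to pull hard enough to break them, and larvae resting in a six-well plate do little forceful swimming.

We could therefore get counts near zero in both mutants and siblings, even where the missing gene really does protect muscle. The qPCR would not warn us, because fbxo32 and trim63a can rise strongly without any structural failure. She could finish with twelve apparent negatives and good evidence that the drug worked. A brief swim in viscous methylcellulose would supply the missing load, while the DMSO groups would separate steroid-dependent damage from general fragility.

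The other worries look smaller. The dose is high, but daily renewal and the transcript measurements address exposure. Yolk is running out by 6 dpf, which can itself induce atrophy genes, but the vehicle siblings share that background. Phalloidin enters older larvae less readily, although it is small, thorough Triton treatment is usually adequate, and poor penetration would be apparent in the first stacks. Tricaine before fixation limits contraction artifacts, and methanol, which would spoil the staining, is absent.

I am fairly confident that the main risk is falsely negative results from unloaded muscle, so I would make two changes. First, give every group the same timed methylcellulose swim at 6 dpf, just before anesthesia and fixation. Second, set that challenge in a short pilot on wild types and a known fragile control, starting at roughly 1% for an hour. We want vehicle-treated wild types largely intact and steroid-treated ones showing modest, countable damage. Once that window exists, she can use those conditions unchanged for all twelve lines.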